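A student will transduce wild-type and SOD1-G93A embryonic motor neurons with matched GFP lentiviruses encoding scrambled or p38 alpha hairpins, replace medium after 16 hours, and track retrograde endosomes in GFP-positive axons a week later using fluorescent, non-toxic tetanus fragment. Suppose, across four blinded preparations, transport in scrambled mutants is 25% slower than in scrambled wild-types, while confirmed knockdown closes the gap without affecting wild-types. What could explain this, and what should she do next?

The tetanus fragment binds the neuronal surface, enters endosomes and is carried towards the soma by dynein. Probe that washes off or stays on the surface gives no moving track, so altered uptake mainly changes the number and brightness of carriers. Stalled carriers and dead neurons also drop out, which could flatter a rescue. But to erase a 25% deficit, knockdown would have to remove much of the slow population specifically in mutants. That is unlikely, and would show in her carrier and cell counts.

The tracked axons have also experienced virus, GFP and a week of hairpin expression, any of which might alter speed. However, the scrambled groups carry the same burden, the deficit is present under those conditions, and wild-types are unchanged by knockdown. A general transduction effect therefore doesn't explain the pattern.

What the scrambled control cannot cover is silencing of another transcript by the p38 alpha sequence. That is possible, but it would have to restore mutant speed while sparing wild-types, which is a less economical explanation than the confirmed loss of a stress kinase.

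The likeliest reading is that p38 alpha is needed for the transport deficit in these SOD1-G93A neurons, while normal transport tolerates its depletion. She should next confirm this with an independent hairpin or hairpin-resistant p38 alpha, which at near-normal expression should bring the slowing back in mutants. Measuring p38 activation and applying a selective inhibitor acutely would then show whether ongoing kinase activity maintains the defect. Her existing tracks can tell her whether the rescue reflects fewer pauses or faster runs.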